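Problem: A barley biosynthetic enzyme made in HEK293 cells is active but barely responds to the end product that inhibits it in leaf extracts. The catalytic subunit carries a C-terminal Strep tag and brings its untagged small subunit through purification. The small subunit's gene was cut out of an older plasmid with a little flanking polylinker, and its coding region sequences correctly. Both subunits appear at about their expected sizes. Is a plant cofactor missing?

Most people would first add leaf extract or more inhibitor. Neither helps if the small subunit lacks its regulatory end. Leftover bases ahead of a correct gene may shift initiation to a later methionine, and the shortened protein can dominate while assembling and purifying normally.

1. Find early in-frame methionines. Allow 0.11 kDa per skipped residue, a loss that routine gels easily hide.
2. Reclone without the polylinker, using a forward primer containing only a clamp, cloning site, Kozak element and the start of the gene. Keep the native second residue and add no N-terminal tag.
3. Make a control starting at the internal methionine. Sequence both plasmids from promoter through downstream junction.
4. Run old, recloned and control complexes on a gel resolving 1–2 kDa. Intact subunit gives one band above the control. Check doublets or matching bands by mass spectrometry.
5. Compare their specific activities and inhibition curves with the catalytic subunit alone.

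Evidence for this effect is limited, and many leaders are harmless. Pursue the cofactor if a demonstrably intact complex still ignores the inhibitor.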